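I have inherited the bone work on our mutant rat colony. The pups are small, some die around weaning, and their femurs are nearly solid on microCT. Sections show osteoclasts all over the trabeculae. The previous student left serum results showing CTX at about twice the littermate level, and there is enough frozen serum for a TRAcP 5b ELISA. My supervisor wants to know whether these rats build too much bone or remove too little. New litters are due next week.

The usual approach would be to read high CTX as brisk resorption and blame formation. But in osteoclast-rich mice, CTX can be two to three times normal while the cells barely resorb, probably because an enlarged bone surface carries so many of them. My rats could be similar. Dividing by TRAcP 5b is an unproven fix, since a trafficking defect can reduce TRAP secretion too. I need to measure resorption directly.

1. I will set a margin for the mutant/wild-type ratio beforehand, using wild-type variability.
2. Bone has filled the marrow, so I will take spleens from about six mutants and six wild-type littermates before weaning.
3. I will seed one million splenocytes per well in 24-well plates with 25 ng/ml M-CSF and 50 ng/ml RANKL, feeding every other day. These are mouse conditions, so I should pilot them on normal rat cells.
4. Seven days on a mineral coating will test mineral dissolution. Longer cultures on bone slices, with CTX measured in the medium, will cover collagen digestion.
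5. I will count multinucleated TRAP-positive cells in parallel wells, strip the assay wells with 10% bleach, and measure resorbed area.
6. I will divide resorption by osteoclast count for each rat, then calculate the mutant/wild-type ratio and its confidence interval.

If osteoclasts form and the interval falls below my margin, resorption is defective whatever the serum says. An interval above it on bone means intrinsically functional cells, although something in the animal could still hinder them. Blaming formation would then need positive evidence, such as calcein labeling. An interval spanning the margin means more rats, and poor osteoclast formation means a differentiation problem.

Rudimentary ruffled borders would corroborate a defect. If I see thick osteoid or cupped metaphyses, I will check calcium, parathyroid hormone, and gastric pH for superimposed rickets.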